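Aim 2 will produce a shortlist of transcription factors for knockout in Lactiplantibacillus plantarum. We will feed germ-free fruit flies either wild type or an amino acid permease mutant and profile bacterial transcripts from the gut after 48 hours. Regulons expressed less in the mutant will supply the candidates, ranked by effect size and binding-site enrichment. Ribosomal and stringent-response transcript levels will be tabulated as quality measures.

Ranking will depend on an induction test, because uptake mutants can become broadly unresponsive in some hosts while those quality measures stay normal. Both strains will carry an unrelated inducible fluorescent reporter, validated in culture. Separate flies will receive inducer or vehicle shortly after colonization and at 48 hours, and we will score responding bacteria over total bacteria.

Wild-type failure, or a mutant that never responds, will trigger troubleshooting. Loss of the early response in the mutant alone will be classed as a general defect, yielding no shortlist. If both respond at 48 hours, ranking will proceed.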